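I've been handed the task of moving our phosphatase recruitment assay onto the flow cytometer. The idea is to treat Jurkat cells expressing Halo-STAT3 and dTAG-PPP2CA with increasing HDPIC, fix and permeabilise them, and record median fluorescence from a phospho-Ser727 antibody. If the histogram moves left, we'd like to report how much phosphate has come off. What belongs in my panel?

The panel needs an antibody for total tagged STAT3. A cell containing less of the fusion will look dimmer even if the remaining molecules are just as phosphorylated, and correcting for a housekeeping stain won't help.

That matters because HDPIC and PhosTAC7 cause a dose-dependent fall in TFEB-Halo in U2OS cells with dTAG-PPP2CA, while the gel shift expected from dephosphorylation never appears. Were this TFEB, I'd retag for BDPIC with bromoTAG and dTAG. STAT3 in Jurkats may or may not suffer the same loss.

Before booking the cytometer, I'll therefore run one western on cells lacking the tagged phosphatase, comparing vehicle against top-dose HDPIC at my assay's exposure time. All Halo-STAT3 bands plus any smear, relative to a loading control, will show whether the fusion is depleted without recruitment.

For flow, I'll divide background-subtracted phospho-fluorescence by total-target fluorescence, with treated and vehicle tubes for both active PPP2CA and inactive H118Q. The assay goes into routine use once abundance holds steady and the ratio's decline depends on both HDPIC and a functional enzyme.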